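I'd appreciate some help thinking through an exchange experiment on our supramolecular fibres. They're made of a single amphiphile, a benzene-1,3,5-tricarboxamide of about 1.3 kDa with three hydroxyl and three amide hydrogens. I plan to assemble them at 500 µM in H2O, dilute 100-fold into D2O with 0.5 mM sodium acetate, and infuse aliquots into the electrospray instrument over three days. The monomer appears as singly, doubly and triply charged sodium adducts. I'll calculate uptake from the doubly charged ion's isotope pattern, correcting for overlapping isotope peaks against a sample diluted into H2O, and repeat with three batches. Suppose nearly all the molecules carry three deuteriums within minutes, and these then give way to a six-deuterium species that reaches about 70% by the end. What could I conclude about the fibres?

Your first three deuteriums fit the exposed hydroxyls and the later three fit the amides, so the question is whether anything in the handling could imitate that protection.

The diluent does more than supply label. It lowers the monomer to 5 µM, which could dissolve fibres, and its acetate influences pD as well as providing sodium. However, free amides near neutral pD should exchange within roughly seconds to minutes, and such dilute salt should barely affect a neutral amphiphile. Extensive dissolution would give you the six-deuterium species early, which you don't see.

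The H2O carried over from the stock, along with moisture from vials, tubing and the source, can put hydrogen back. The 1% carryover alone leaves about 6% of fully exchanged molecules one deuterium short, so allow for that and keep the vials sealed. It cannot explain 30% remaining three short. Serious back-exchange would also strip the hydroxyls first and smear both populations, whereas yours are distinct.

Sodium adduction could matter if different charge states sampled different populations. But the adducts form during spraying, from chemically identical monomers, and three extra deuteriums should scarcely alter sodium binding. Small differences in source back-exchange would not turn one population into the other. The doubly charged ion is a reasonable reporter, and you can compare the other charge states in the same spectra.

You can conclude that the fibres expose their hydroxyls and protect their amides, but are dynamic, with about 70% of molecules undergoing full exposure within three days. The direct step from three to six means all three amides exchange during one exposure, most plausibly when a monomer leaves and rejoins a fibre, although a cooperative local opening would look the same. The remaining 30% have stayed protected throughout. They indicate a distinct, more stable population only if the time course levels off or needs more than one exponential.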